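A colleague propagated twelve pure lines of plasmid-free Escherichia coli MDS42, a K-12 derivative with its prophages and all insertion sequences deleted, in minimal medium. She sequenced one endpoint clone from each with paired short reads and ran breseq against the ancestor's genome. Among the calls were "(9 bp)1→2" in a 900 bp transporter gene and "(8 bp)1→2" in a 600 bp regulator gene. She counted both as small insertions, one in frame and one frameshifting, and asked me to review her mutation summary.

Her classification is right, and the summary can go ahead.

Calls like these need a second interpretation when a genome contains active insertion sequences. Many such elements copy a few bases of their target as they insert. Short reads cannot span the element, and breseq may list only the copied bases, so an apparent eight- or nine-base gain can stand for a kilobase or more. That requires an element in the cell that can move. MDS42 has had its insertion sequences removed, and these lines grew in pure culture with no plasmid to supply one. The ordinary reading, two adjacent copies, is the appropriate one.

I would finish the summary in the usual way.

First, confirm that each call has sound coverage and support on both strands, and is absent from the ancestor, as for any other variant.

Second, record each duplication as one small insertion, using a consistent coordinate convention so that equivalent placements of a repeat are not counted as different mutations.

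Third, add one copy of the duplicated segment to the ancestral length. The transporter locus becomes 900 + 9 = 909 bp, and the regulator locus becomes 600 + 8 = 608 bp. Any diagram should show the copies side by side.

Fourth, translate both alleles. Nine added bases preserve the frame and add three amino acids, provided the new junction creates no stop codon. Eight added bases shift the frame, so she should note where translation now ends. Whether either protein still works is a separate experimental question.

Finally, add both events to the small-indel total alongside those from the other lines.

Nothing about the lengths of these two duplications calls for long-extension PCR or a search for element ends in this strain. I am returning the summary with her categories unchanged.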